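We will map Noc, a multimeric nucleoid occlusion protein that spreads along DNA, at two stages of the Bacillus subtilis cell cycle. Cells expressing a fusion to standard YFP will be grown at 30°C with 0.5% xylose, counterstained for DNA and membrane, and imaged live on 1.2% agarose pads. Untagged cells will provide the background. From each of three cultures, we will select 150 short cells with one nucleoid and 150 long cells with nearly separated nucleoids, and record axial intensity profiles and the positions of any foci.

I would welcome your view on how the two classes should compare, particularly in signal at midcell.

Your signal starts as xylose-induced fusion protein. Some stays dark while YFP matures and some remains unbound, adding a diffuse glow that untagged cells cannot correct for. This should affect both classes similarly, and only heavy overexpression would hide the pattern. The rest loads at Noc-binding sites, spreads along neighbouring DNA and associates with the membrane. Those sites cover much of the chromosome but are scarce around the terminus.

Once concentrated there, standard YFP could dimerise and tighten the clusters. Its affinity is weak, roughly 0.1 mM, although a multimeric partner makes some association plausible. To change your comparison, however, it would have to pull much of the Noc away from its chromosomal sites. Noc already clusters by spreading, so altered focus brightness is likelier than relocation. A monomeric A206K version would matter mainly for claims about focus size or number.

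Finally, imaging misses some peripheral foci outside the focal plane, but that loss should not selectively empty midcell in one class.

I expect short cells to show Noc over the central nucleoid, including midcell, with patchy, often peripheral foci. Long cells should show two lobes with a clear central dip, because Noc-rich regions have moved outwards while the Noc-poor terminus remains. The Noc gap should be wider than the DNA gap and appear while DNA still bridges the centre. Normalise profiles to cell length and total signal, and compare the midcell Noc-to-DNA ratio, which should be lower in long cells.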